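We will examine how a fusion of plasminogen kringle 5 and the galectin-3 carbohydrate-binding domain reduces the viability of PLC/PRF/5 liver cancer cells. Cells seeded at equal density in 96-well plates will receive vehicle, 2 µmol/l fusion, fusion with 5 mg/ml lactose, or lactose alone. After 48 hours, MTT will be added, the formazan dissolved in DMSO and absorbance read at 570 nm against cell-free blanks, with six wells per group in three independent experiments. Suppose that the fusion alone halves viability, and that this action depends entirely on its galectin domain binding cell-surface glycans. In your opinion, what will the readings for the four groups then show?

Let's set vehicle to 100% and the fusion to 50%, then imagine we reach the wrong conclusion despite perfectly normal vehicle and lactose-only wells. The obvious route is that lactose fails to block binding, and we wrongly declare the effect independent of glycans. None of our controls directly shows that the binding site was occupied.

So we put numbers on it. Lactose at 5 mg/ml is about 15 mM, roughly 7,000 times the fusion concentration. More importantly, the galectin-3 domain binds lactose with a dissociation constant of roughly 0.2 to 1 mM, so we leave only a few percent of sites free. Cell-surface glycans can bind more tightly and benefit from clustering, which could leave some residual action. For rescue to fail, though, that small free fraction would have to retain most of the effect. That is unlikely when the full dose only halves viability, and this is a customary lactose range for displacing galectins from cells. These cells also have no appreciable lactase activity, so the competitor should last 48 hours.

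Next, could lactose give us a false rescue by changing the MTT signal? It adds only about 15 mOsm to a medium of roughly 300, is not a useful fuel for these cells, and should reduce negligible MTT under culture conditions. It could displace the cells' own galectins, but any sizeable effect on growth would show in the lactose-only wells, so we have that covered.

We therefore expect blank-corrected readings of 100% for vehicle, about 50% for fusion alone, close to 100% for fusion plus lactose, and about 100% for lactose alone. If vehicle reads 0.8, for example, the four values would be roughly 0.8, 0.4, 0.7 to 0.8, and 0.8. A small shortfall in rescue would still fit an entirely glycan-dependent action.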